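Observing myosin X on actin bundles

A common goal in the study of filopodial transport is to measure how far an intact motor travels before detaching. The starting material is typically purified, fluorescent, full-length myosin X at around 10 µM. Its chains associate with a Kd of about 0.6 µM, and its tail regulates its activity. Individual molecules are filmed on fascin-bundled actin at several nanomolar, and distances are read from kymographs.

Try the native protein first, without cargo. Keep it concentrated until the chamber is ready, then dilute and load immediately, making a new dilution every time. An equilibrium calculation predicts only about 2% dimer during imaging, but the stock exceeds 80%, and pairs take time to separate. Neither an assumed off-rate nor autoinhibition excludes useful activity, because Kd does not set lifetime and an active minority is sufficient. Persistence of stock dimers remains the probable rather than proven explanation. Test it by comparing run counts from fresh and aged dilutions.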